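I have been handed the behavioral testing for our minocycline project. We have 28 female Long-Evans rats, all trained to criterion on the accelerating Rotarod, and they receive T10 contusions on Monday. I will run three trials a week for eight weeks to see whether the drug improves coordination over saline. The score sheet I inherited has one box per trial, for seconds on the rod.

I should add a box for whether the rat tried. Despite training, a third to a half may refuse, and entering those as zeros would inflate scatter and shrink any drug effect. Forelimbs are spared, so I am defining an attempt now as forepaw grasp with effort, judged blind. Trying but dropping immediately earns 0 s. Not trying after two retries earns a blank. I will average attempts, report refusals by group and week, and rerun with refusals as zeros, since they might reflect impairment. My criterion is unvalidated, so a colleague will check the videos.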